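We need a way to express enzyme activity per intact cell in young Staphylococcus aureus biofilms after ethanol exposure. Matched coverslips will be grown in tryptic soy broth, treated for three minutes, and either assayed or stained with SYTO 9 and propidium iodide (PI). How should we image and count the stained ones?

Start from how a cell gets excluded from your count: it has to bind a probe. If deterioration removes what the probe binds, badly affected cells slip through. Tumour immunologists face this when impaired T cells evade receptor-binding reagents, probably because their receptors are too scarce or grip too loosely.

Your probe is PI, which needs nucleic acids. Cells that have apparently lost theirs can still carry SYTO 9 at the perimeter, where PI doesn't displace it. Widefield turns those rings into dots, which would enlarge your intact count and understate activity per cell. This isn't seen consistently between labs, so test it in your strain.

Image treated, untreated and killed cells by structured illumination, keeping the channels separate. To confirm what the rings are, image the same cells after adding DAPI, then PI, then SYTO 9, which goes last because 405 nm light also excites it. Empty cells should appear only at the final step. Barring substantial extracellular PI staining, a widefield green count is merely a ceiling, so divide activity by the number of cells with filled green interiors and no PI.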